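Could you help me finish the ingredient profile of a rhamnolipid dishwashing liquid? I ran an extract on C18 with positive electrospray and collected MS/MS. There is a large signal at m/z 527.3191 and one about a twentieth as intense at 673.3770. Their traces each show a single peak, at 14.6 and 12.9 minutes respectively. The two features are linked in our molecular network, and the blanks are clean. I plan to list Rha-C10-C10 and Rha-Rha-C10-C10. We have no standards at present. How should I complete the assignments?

Go ahead and list both. A weak di-rhamnolipid signal is suspect when it shares the apex and shape of the corresponding mono-rhamnolipid peak, because electrospray can apparently attach rhamnose as well as remove it. An ion made that way has to appear while the mono-rhamnolipid is entering the source. Your heavier compound has its own peak 1.7 minutes earlier, which is the normal order for a genuine pair on C18. The later peak cannot be its source fragment either.

1. Save an overlay of the two extracted ion chromatograms, using the same mass tolerance for each. Include the blank. This figure is your main evidence that the extract contains two compounds, whereas the network link only shows that their spectra are related.

2. Check the mass errors and isotope patterns as usual. Your values match the sodium adducts of the proposed congeners and differ by one rhamnosyl residue, 146.0579 Da. Group any other adducts under the peak they belong to, so that each compound is counted once.

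3. Examine the MS/MS spectrum from each apex separately. Look for sugar losses consistent with the assignment and for loss of 170.131 Da, which indicates a terminal saturated C10 unit. Obtain the other chain by difference. This matters because total mass alone does not tell you how the carbons are divided between the chains.

4. If the fragments agree, report putative Rha-Rha-C10-C10 at 12.9 minutes and putative Rha-C10-C10 at 14.6 minutes. Give the adduct, measured mass and supporting fragments for each. Describe their intensities as relative signals, since the two compounds may ionize with different efficiencies.

You do not need a dilution series, cone voltage tests or purification to justify two entries. If you later need confirmed identities, compare them with authentic standards or obtain NMR spectra of the isolated compounds.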